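Two sharp peaks, half a cycle apart, often appear in a thalamic neuron's firing when alternating current is applied to the cerebellum. The standard locking score treats them as arrows pointing in opposite directions, and so reports little response from a strongly driven cell.

A seedling moved onto fluridone likewise gives two answers at once. Its older root makes extra branches, while its newer root makes fewer, and the overall count can look untouched. A single number understates what happens when its ingredients behave differently.

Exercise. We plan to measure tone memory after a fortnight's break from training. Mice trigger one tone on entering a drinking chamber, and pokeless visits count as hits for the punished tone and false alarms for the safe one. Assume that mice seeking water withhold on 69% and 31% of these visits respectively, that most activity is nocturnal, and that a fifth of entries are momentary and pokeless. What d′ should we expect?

Solution. Two classes of event feed one statistic, as the two spike peaks or root zones do. Here the second class waters down the first without reversing it, since momentary entries are probably not bids for water.

With z as the inverse normal cumulative distribution, drinking attempts give d′ = z(0.69) − z(0.31), or about 1. Pooling raises hits to 0.2 + 0.8 × 0.69 = 0.75 and false alarms to 0.45, giving about 0.8. Thresholds would be overestimated, and the shortfall could be mistaken for forgetting.

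In practice, identify these entries from the early, nearly pokeless peak in safe-visit durations. Settle on one cutoff before calculating d′, and remove all shorter visits under both tones. Real mice also leave quickly to avoid punishment, so the filtered value is not ground truth. Report retention from both the complete and the filtered records.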